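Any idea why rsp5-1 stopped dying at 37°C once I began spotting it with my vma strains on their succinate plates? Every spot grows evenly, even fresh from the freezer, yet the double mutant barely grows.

The succinate plates are very likely rescuing it. On YEPD buffered to pH 5, the usual medium for vma strains, rsp5-1 grows at 37°C while its double with a vma deletion grows very poorly, just as you see. Whether acidity or the buffer salts are responsible is unclear. Even growth straight from the freezer argues against suppressor mutations.

To confirm, spot wild type, both singles and the double on plain YPD and succinate plates, side by side at 25°C and 37°C, and read rsp5-1 after three days:

1. If it dies only on YPD, as I'd expect, the medium is responsible. To separate pH from salt effects, compare YPD acidified with HCl against YPD with KCl matching the buffer's osmolarity.
2. If it grows on both, suspect a cool incubator. Put a thermometer in water beside the plates, prewarm them and avoid stacking.
3. If it grows on both at a verified 37°C, sequence the allele and return to the original stock.

The double's poor growth is probably a real interaction, provided it is worse than the two single defects combined on the same plate. The rescue helps here, since a dead rsp5-1 single would hide any further defect.

If you need one medium for everything, keep the succinate plates at 37°C. If you need rsp5-1 itself to die, use plain YPD, where vma mutants usually grow, if slowly, and look for the interaction at 30 to 35°C.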